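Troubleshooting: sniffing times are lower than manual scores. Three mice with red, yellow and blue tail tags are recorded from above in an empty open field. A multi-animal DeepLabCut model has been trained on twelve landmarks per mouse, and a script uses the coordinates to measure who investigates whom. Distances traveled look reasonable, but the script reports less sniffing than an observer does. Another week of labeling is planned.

**Likely cause.** Look at the coordinates during the missed bouts. If points vanish or change owner as mice meet, the tracker is failing to detect, assemble and link them in a crowd. Postpone the extra labeling, because it seldom makes much difference to this failure.

**Fix.** Move to single-animal mode, which gives a position for every listed part, and let the part names specify the mouse.

1. Check that the tags are visible in the footage. Small tags are sufficient.
2. Make a new project with `multianimal=False`.
3. Enter 36 body parts, from `red_snout` through `blue_tailbase`. Connect parts only within a mouse.
4. Convert your existing annotations to these names, checking each against its tag. All three mice should be labeled in each frame, with many frames showing contact.
5. Train, and add roughly 200 frames per round until held-out accuracy no longer improves.

**Confirm the repair.** Hand-label crowded and uncrowded scenes that neither model has trained on. Call a point correct when mouse and body part are right and its error is within a tolerance suited to your sniffing threshold. For each model, calculate:

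- Target match = correct points / all ground-truth points.
- Prediction match = correct points / predicted points.

Keep the model with the higher target match. Prediction match can make them look alike because dropped points never enter it. Expect any gain mainly in crowded scenes.

**Side effects.** Misplaced points and body-part mix-ups can become more common, so count them apart from identity errors. Screen for leaps in position and stretched bodies. A removed mouse still gets coordinates, which must be deleted.

**When this may not help.** Multi-animal mode may suit frequent hiding or exits, or analyses where errors cost more than blanks. The evidence is thin, rests on DeepLabCut 2.2.3, and does not cover newer crowd-specific models. Do not assume the benefit carries over to SLEAP.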